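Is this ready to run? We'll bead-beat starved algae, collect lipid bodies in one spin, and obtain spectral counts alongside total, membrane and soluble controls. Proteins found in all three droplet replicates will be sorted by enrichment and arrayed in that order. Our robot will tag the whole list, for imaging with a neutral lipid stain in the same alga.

Fusions can mislocalise in a foreign host that lacks their partners, but you're using the native one.

Sorting by a single score does resemble a familiar trap, in which real cases lacking the expected trait are dropped unseen. In crude preparations, an authentic coat protein can show no enrichment over any control, possibly from contamination and shedding. When places are limited, abundance must therefore qualify a protein by itself, ahead of induction or predicted anchors, and the marker's ratio shouldn't set a cutoff or disqualify the preparation.

But the loss requires something to be rejected on its ratio, and you're tagging the whole list. An unenriched coat protein will just occupy a later well and receive the same examination. Run it as written, and call localisation from the images.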